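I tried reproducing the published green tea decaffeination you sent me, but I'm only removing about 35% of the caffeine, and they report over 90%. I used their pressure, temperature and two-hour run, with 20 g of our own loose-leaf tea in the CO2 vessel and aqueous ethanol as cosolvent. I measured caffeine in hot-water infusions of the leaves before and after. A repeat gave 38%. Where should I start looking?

Start with leaf moisture. Dry tea holds caffeine tightly, and water swells the leaf and frees it. Aqueous cosolvent may wet a dry bed too slowly, so match any pretreatment in the paper, or mix 6 to 8 g of water into your 20 g and leave it sealed for an hour or two.

Then check these, in order:

- Whole or rolled leaves extract slowly. Grind to about 0.5 mm and pack evenly with glass beads to limit channelling.
- Two hours may supply too little solvent for your load. Match their grams of CO2 and cosolvent per gram of tea, and weigh the cosolvent reservoir to confirm delivery.
- Infusions can understate removal, because processed leaves may release their caffeine more readily. Finely grind both samples, extract twice with 70% methanol at 70 °C, and compare on a dry basis by HPLC, since catechins interfere with direct UV readings.

Reassay your existing leaves first, as that needs no new run. Then run ground, moistened tea, collecting every 30 minutes. If caffeine is still coming steadily at two hours, increase flow or time, or halve the load. If it tails off with plenty left in the leaf, add more water or grind finer.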